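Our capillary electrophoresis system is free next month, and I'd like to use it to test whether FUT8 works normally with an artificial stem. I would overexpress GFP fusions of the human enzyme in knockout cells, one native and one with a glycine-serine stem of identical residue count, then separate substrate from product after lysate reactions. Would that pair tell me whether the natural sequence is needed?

That pair would point you to the wrong answer. Whatever separates the products, a 79-residue glycine-serine stem leaves FUT8 with around half its activity per amount of enzyme. Shortening it to 44 residues gives full activity with no native stem sequence, although trimming it to a stub removes nearly all activity.

Make a 44-residue fusion as well. Run all three with an empty-vector control in three independent transfections, and divide product formation by intact plus clipped enzyme. Take the strongest artificial stem as your test, and treat a repeatable wild-type rate as showing that activity here doesn't need the natural sequence.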